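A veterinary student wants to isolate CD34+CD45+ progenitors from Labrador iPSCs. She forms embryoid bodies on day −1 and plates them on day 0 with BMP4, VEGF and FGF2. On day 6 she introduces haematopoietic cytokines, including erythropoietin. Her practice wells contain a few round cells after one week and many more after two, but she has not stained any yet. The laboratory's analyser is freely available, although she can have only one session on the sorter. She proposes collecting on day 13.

**Question 1. Which day should she aim for, and why?**

She should aim for day 7 after plating, with day 6 as the alternative. CD34+ endothelial-like cells build up on days 3–5, and double-positive cells are most evident on days 6–7, when round cells start to detach. By day 9 they can be gone, although CD45+ cells persist. Floating cells keep multiplying afterwards but become overwhelmingly erythroid, so her fullest wells are a poor guide. Waiting for the new cytokines to act would cost her the population, and even sampling days 9–15 could miss it.

**Question 2. How should she prepare for and run her single sort?**

The timing comes from one protocol and apparently one line, so she should check it on the analyser each day from day 5 to day 9. She should test floating and attached cells separately and calculate yield as viable cells per well × double-positive fraction.

Unless that shifts the window, she should plate batches eight, seven and six days before her booking, expecting the best harvest about a day after round cells first appear. She should retain floating cells at the day 6 medium change and, unless her pilot favours one fraction, combine them with the gently dissociated adherent layer. Both steps are untested precautions against losing emerging cells.

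She then gates live, single cells carrying both markers. CD34 alone would admit endothelial-like cells, and CD45 alone would admit more differentiated blood cells. To obtain more progenitors, she needs extra wells, since extra days will lose them.

**Question 3. How can she check and describe what she has collected?**

She should seed some cells in methylcellulose and score them 14 days later. She can expect mainly small, primitive-type erythroid colonies, with some macrophage and mixed colonies. Embryonic and fetal-type globin expression in later cultures would also point to primitive haematopoiesis. She should report primitive-like progenitors, as the two markers do not prove that they are definitive stem cells.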